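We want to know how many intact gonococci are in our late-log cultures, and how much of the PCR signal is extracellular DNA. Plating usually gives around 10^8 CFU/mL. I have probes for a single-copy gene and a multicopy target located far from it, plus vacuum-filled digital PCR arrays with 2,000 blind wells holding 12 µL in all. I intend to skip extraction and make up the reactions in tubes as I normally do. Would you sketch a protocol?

A quick run from those tubes would probably report too few cells and too much extracellular DNA. Gonococci can break open in PCR reagents, and with your multicopy target, one broken cell may light several single-positive wells. Fast pipetting cannot be trusted to prevent this. Trap the cells in wells while they are still in growth medium, so that whatever the reagents release stays put.

First, use a spare array to verify that two successive additions go in without washout. If they do not, find another array or validate tube mixing with a series of hold times.

Dilute the culture about 1,000-fold in fresh Graver-Wade medium, which will give around 0.1 cells per well. Separately, bring 5 µL of 2x master mix to 8 µL with primers, probes and water. Keep bacteria out of that tube.

Now comes the order that matters. **Pull in 2.5 µL of diluted cells, then the 8 µL of mix, and then oil straight away.** Heat at 95°C for 10 minutes and continue with your cycling program.

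From the image, obtain the fraction of wells lacking target A (qA), lacking target B (qB), and lacking both (q0). The expression ln[q0/(qA × qB)] gives mean cells per well with chance pairings removed. Multiply it by the number of wells and by 1,000, then divide by the volume of diluted culture those wells received. Long DNA fragments bearing both targets can inflate this figure.

To assess extracellular DNA, spin some culture at 1,000 × g for 15 minutes and run the supernatant at the same dilution. Expect scarce doubles and some singles from natural autolysis. Substantially more singles in the unspun sample suggest that your handling is breaking cells.

Finally, plate a dilution series for comparison and include one tube-mixed reaction. The size of the improvement over very rapid mixing remains unsettled, so measure it with your reagents.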